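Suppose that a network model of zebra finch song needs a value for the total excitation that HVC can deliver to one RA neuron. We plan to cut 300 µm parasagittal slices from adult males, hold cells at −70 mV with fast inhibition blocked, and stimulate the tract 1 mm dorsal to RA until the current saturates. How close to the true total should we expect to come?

The measurement requires long fibers to stay inside a thin slab all the way from electrode to cell. Any fiber running at a slant to the slab soon reaches a cut face and ends. With a mismatch of 26°, a straight axon crosses the whole thickness of a 300 µm slice in about 600 µm.

Here the signal must travel a millimeter. HVC and RA lie at similar distances from the midline, but that does not confine the route between them to a parasagittal plane. Expect clear responses that saturate too low, probably because some axons are severed. The model would inherit too weak a drive.

An oblique cut can preserve connections that the straight one loses. Divide the brain at the midline, glue each hemisphere medial face down on a 26° ramp with its dorsal edge downhill, and choose the slice with the most RA and incoming fibers. The evidence for this angle is thin, so first cut one hemisphere flat and the other tilted in pilot birds. A better plane should give larger maximal currents with similar single-fiber currents. Use that plane throughout, and enter its mean maximal current in the model as a lower bound.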